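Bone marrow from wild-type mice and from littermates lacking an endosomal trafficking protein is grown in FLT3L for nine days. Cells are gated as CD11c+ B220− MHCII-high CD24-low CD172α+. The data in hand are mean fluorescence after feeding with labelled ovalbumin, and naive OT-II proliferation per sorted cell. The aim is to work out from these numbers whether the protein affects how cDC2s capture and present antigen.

First split the gate by CD115 and CX3CR1, and count only double-negative cells as cDC2s. The reason follows from how the signal arises.

The culture contains double-positive DC-lineage precursors that already express high MHCII. If they form a fraction f of the gate, its arithmetic mean uptake is:

U(gate) = f × U(precursor) + (1 − f) × U(cDC2)

Since f can reach a half or more, and precursors capture far more antigen, the first term can dominate. Priming works the other way. Precursors prime poorly, so N sorted cells supply only about (1 − f) × N effective stimulators. The two readouts thus largely describe different cells, and a mutation that changes only f can move both without altering any cDC2.

Each term must therefore be measured separately.

1. Stain for viability, CD11c, B220, MHCII, CD24, CD172α, CD115, CX3CR1 and CD83, leaving a channel for antigen. Work cold because CD115 is labile.
2. Apply the existing gate to live singlets. Plot CD115 against CX3CR1 using fluorescence-minus-one boundaries, and report subset frequencies for each genotype.
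3. Divide the double negatives into CD83− immature and CD83+ mature cDC2s. CD83 alone cannot do this, because precursors also lack it.
4. Give fluorescent ovalbumin for one hour at 37°C and at 4°C, and compare the temperatures within each subset.
5. For priming, pulse the culture with 100 µg/mL ovalbumin for 30 minutes, wash and sort. Titrate each subset, including precursors, against 25,000 naive OT-II cells for three to five days.
6. Track survival, since precursor death may contribute to weak priming.

Expect cDC2s to combine modest uptake with strong priming, and compare genotypes within matching subsets. The rough size of f rests on one laboratory's C57BL/6 cultures, so use your own measured value.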